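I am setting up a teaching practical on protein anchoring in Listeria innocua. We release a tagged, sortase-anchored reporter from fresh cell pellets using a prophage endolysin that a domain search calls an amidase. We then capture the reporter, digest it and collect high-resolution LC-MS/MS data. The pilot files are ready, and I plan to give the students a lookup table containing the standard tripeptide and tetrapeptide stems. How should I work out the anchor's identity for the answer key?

Widen the table first. A domain match does not establish which bond an enzyme cuts, and fresh cells contain active hydrolases. In intact C. difficile, the presumed amidase CD27L can release anchors that lack L-Ala and begin at D-Glu. Your table would silently misname such a product, because a tetrapeptide without its first alanine has the same formula as an ordinary tripeptide.

1. List every stem with and without position 1. The usual positions are L-Ala, D-Glu, meso-diaminopimelate (mDAP) and D-Ala. Allow Gly fourth, dimers with either or both stems trimmed, and forms retaining sugars.

2. End the reporter peptide at the sorting-motif threonine. Add 71.0371 Da per Ala, 129.0426 per Glu, 172.0848 per mDAP and 57.0215 per Gly. A full tetrapeptide adds 443.202 Da, positions 2–3 add 301.127 Da, and both positions 1–3 and positions 2–4 add 372.164 Da. Listeria stems can be amidated, so subtract 0.984 Da per amidation from the precursor and any fragment containing that residue.

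3. Read the order from fragments, which is the decisive step. Glu is first if it leaves (129.043 Da) while Ala stays, giving y ions shifted by 243.122 Da. Loss of 89.048 Da places Ala at a C terminus. Losses of 71.037 and 200.080 Da instead support the untrimmed tripeptide. Demand several consistent ions that reporter residues cannot explain.

4. Check the linkages. Threonine-containing y ions bearing only mDAP (+172.085 Da) identify the attachment residue. If a dimer with one alanine loses it from a C terminus, that supports a 3→3 cross-link.

5. Compare related species, including coeluting ones. Alanine-free stems corroborate trimming. A species about 18 Da heavier that readily sheds the excess may be a water adduct.

The key should say that stereochemistry comes from known wall chemistry. Evidence for trimming is limited and may not extend to your system, so let the pilot spectra decide. If you find it, digest purified, enzyme-free walls to test whether the endolysin itself is responsible.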